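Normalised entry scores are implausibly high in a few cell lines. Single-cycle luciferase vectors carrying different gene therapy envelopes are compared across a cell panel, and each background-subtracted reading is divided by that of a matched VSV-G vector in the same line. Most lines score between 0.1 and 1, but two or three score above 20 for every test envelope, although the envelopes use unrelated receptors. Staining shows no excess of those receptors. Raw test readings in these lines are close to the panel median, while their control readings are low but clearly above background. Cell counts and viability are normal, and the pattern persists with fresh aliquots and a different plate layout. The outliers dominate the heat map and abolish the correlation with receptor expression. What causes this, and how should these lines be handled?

The likeliest cause is a small denominator: these lines are poorly permissive to VSV-G, which inflates every ratio. The control signal reflects VSV-G's own entry efficiency as well as the cell's support for the vector core, so a tenfold entry deficit raises every score tenfold. Their normal test readings show that the core and reporter work, assuming that all vectors share a backbone, and point to a block at VSV-G entry.

There are two main explanations:

1. Low surface levels of LDLR and its relatives, which VSV-G uses as receptors, are the best bet. Stain for LDLR alongside two typical lines. If it is low, try 24 to 48 hours in lipoprotein-depleted serum or express LDLR. A selective rise in the VSV-G signal would support this cause.
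2. Endosomal uptake or fusion may be inefficient, through altered acidification, trafficking or antiviral proteins such as IFITMs. This is more likely if LDLR is normal and your test envelopes fuse independently of low pH. An unrelated pH-dependent envelope would help to test it.

The quickest confirmation is to plot log raw test signal against log VSV-G signal, where these lines should be displaced only along the control axis. Then run four or five threefold dilutions of VSV-G and one test vector on the outliers and two typical lines. Compare slopes in the linear range, expecting a deficit only for VSV-G.

Keep the lines, and stop dividing by VSV-G. Reanalyse the whole panel using log background-subtracted signal per unit of vector input and cell number. Express each envelope relative to the same stock on a fixed susceptible line, and show VSV-G as just another envelope. If you also want to correct for general permissiveness, subtract each line's median log signal across envelopes. This needs several unrelated envelopes and will hide any shared entry advantage, so show the uncorrected values too. If you have too few envelopes, add a second broadly tropic control, such as amphotropic MLV, after checking that it performs reasonably across the panel.

Finally, recalculate Spearman correlations with receptor expression using the new scores, with these lines included. In future runs, keep any line in which any envelope, test or control, reproducibly exceeds that line's envelope-free background, even if VSV-G fails. Report lines negative for everything as unresolved. You need not establish the mechanism to fix the analysis.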